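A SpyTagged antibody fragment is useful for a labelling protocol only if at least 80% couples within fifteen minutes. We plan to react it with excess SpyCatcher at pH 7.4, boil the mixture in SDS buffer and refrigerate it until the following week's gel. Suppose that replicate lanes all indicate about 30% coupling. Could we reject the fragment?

Two unreacted partners will share a tube for days, and mixtures that retain any activity drift towards their products. In frozen water extracts of dried blood, for instance, the metabolite NAD+ can rise, probably because surviving enzymes make more. Likewise, SpyCatcher can apparently go on coupling after boiling in SDS, possibly by refolding, so the 30% may well be inflated.

To mislead us, however, that drift would have to carry the result across the threshold. The bond is irreversible, so storage can add conjugate but cannot undo it. Coupling at fifteen minutes was therefore about 30% or less, and any such value fails.

Store the samples and run the gel as planned. Reject the fragment for this protocol, and record the figure as an upper bound on its coupling at fifteen minutes.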